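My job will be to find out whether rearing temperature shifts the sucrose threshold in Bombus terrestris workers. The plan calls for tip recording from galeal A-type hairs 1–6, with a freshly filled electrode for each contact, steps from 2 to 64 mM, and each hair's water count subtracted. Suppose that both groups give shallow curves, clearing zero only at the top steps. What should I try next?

Most people would blame evaporation at the electrode tip, but fresh filling should keep the concentrations close to nominal. I'm less comfortable with having a single reference that is a treatment in itself. If it already produces the outcome, I only measure what the real treatment adds beyond it. I remember that a fungal strain with a repressible gene can be partly impaired before any repressor is added, so the with-and-without comparison misses much of the gene's role.

My already shifted baseline would be the water contact. Hairs 4–6, farther from the tip, fire more to water than 1–3, and nonstimulating sugars quench that firing beyond about 10 mM. Sucrose probably does as well, in which case I could be oversubtracting by nearly the whole water response. I might call both groups insensitive and miss a real difference between them.

Sorting won't help, because these spikes can't be separated from the main sugar neuron's. Nor will an additive position term, which applies one correction at all concentrations. I'll specify now, before seeing sucrose data, that thresholds come from hairs 1–3 in every bee, with any recordings from 4–6 left out. A water pilot should confirm the quiet positions at both rearing temperatures, and a lactose series should show how the leftover background changes. For each group, I'll report the lowest step that beats water after multiplicity correction, along with the step below.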